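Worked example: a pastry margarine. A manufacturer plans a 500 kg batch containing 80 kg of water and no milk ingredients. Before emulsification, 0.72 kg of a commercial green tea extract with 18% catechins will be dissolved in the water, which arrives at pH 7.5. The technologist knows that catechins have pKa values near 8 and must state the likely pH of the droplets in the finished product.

Begin with the concentration of the entire preparation. Here, 720 g in about 80 L gives 9 g/L, of which only about 1.6 g/L is catechin. An equilibrium calculation on that portion suggests a nearly neutral solution while leaving more than 7 g/L of material unexamined.

That remainder may contain acid, since catechins last longer in acidic conditions. Suppose citric acid made up 4% of the powder. It would supply nearly 2 mmol/L, enough to overwhelm the bicarbonate in many tap waters. The sensible working estimate is therefore between pH 4 and 4.5.

This range is drawn from one commercial extract whose acid content has not been established. Another brand or very alkaline water could give a considerably higher value. The technologist should therefore read the specification for acidulants and measure a 9 g/L solution of the actual lot in plant water before setting limits. After manufacture, a sample is melted at 80 °C until it separates, and its water is cooled to room temperature and read against an extract-free control.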